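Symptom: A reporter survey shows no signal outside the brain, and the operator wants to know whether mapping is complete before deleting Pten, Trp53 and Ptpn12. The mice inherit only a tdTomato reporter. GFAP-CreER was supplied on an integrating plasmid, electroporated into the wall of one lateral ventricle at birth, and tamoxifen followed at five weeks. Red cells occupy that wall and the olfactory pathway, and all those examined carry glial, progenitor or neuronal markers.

Assessment: This is the expected pattern. An apparently negative body survey deserves suspicion when GFAP-CreER is inherited, because every cell then carries the driver. Such a line can recombine in a few skin endothelial cells, which neural markers cannot identify and which can produce angiosarcoma after loss of these three genes. That situation calls for CD31 staining and a vessel-by-vessel search of the skin.

Here, the driver was delivered to cells lining one ventricle. Tamoxifen reaches the skin, but the endothelium there has no CreER to activate. The labeled cells are also accounted for, since progenitors in the ventricular wall normally send new neurons to the olfactory bulb.

Action: Finish the ordinary brain map. Count reporter overlap with GFAP, SOX2, OLIG2, doublecortin and NeuN in several animals, and record how far labeling extends from the electroporated region. Compare with electroporated mice given no tamoxifen to measure leakiness. Then proceed with the deletion experiment using the same delivery and timing. Extensive counts of skin vessels are unnecessary.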